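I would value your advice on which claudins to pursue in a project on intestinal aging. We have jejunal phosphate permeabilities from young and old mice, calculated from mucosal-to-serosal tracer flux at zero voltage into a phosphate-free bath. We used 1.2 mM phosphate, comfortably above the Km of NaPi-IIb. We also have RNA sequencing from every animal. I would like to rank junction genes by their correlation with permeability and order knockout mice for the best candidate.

Your permeabilities all come from absorptive flux at 1.2 mM. Exceeding Km caps carrier flux without making it small, so your ranking could be tracking age differences in active transport.

Before ordering mice, mount paired tissues from both ages at zero voltage, moving the tracer and the entire 1.2 mM gradient to the opposite side in one of each pair. If the two fluxes match closely, proceed. If absorption is higher, recalculate permeability as serosal-to-mucosal flux divided by concentration, and rank genes against that, using RNA from those same animals.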